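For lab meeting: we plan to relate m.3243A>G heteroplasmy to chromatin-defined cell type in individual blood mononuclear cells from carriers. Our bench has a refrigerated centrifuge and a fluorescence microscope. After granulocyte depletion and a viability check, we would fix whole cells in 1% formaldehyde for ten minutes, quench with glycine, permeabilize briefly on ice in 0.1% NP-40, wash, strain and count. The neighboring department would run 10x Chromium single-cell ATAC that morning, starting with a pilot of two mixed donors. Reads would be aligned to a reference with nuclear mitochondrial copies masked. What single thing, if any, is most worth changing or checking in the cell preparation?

I need each cell to carry its own mitochondrial DNA into the droplet while still admitting transposase to its chromatin. A standard nuclei preparation would defeat that, but here whole cells are fixed first and then briefly exposed to mild NP-40. With no Tween or digitonin in the stated lysis step, I have little reason to expect serious mitochondrial depletion. Ten minutes in 1% formaldehyde, followed by quenching, is also light enough to preserve the accessibility patterns that distinguish blood cell types.

My next concern is mitochondrial DNA leaking between cells. That would pull heteroplasmy toward the sample average and could hide a lineage with a low mutant load. Fixation and washing limit the transfer, and the viability check guards against starting with many broken cells. The microscope could not establish that leakage is absent, but the mixed pilot can measure it. Assuming the donors are from different maternal lines, their homoplasmic variants will expose foreign mitochondrial reads, while nuclear genotypes help distinguish doublets.

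Granulocytes could contribute free chromatin and poor profiles, but they are already being depleted. Clumps are dealt with by straining and would be seen during counting. Nuclear mitochondrial copies could divert reads during alignment, which the masked reference addresses.

That leaves insufficient permeabilization or too little coverage at position 3243. I could add a dye-uptake check, but entry of a small dye would say little about transposase access or mitochondrial retention. The pilot will report both more directly through fragment counts, transcription start site enrichment and mitochondrial depth per cell.

I see no remaining risk in the cell preparation large enough to justify a change or an extra check, so I would run the pilot as planned.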